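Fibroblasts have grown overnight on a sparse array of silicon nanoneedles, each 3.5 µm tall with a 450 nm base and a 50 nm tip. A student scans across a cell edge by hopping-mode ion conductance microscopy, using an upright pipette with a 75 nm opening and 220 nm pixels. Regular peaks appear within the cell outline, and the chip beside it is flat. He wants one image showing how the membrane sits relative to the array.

Rescan with the pipette and its hopping axis lowered to about 33° above the chip.

**1. Why does the first image show peaks only under the cell?** Membrane probably widens those needles enough to stop the pipette. Bare ones have undersampled tips and walls just arctan(400/7000), or 3.3°, off vertical. The current barely changes beside them, so the pipette carries on to the substrate. Ordinary tip broadening would predict fat peaks because it assumes every surface triggers a stop. An inclined aperture faces the wall enough to detect it.

**2. What clearance does the new scan need?** For an isolated needle of height H, hops must exceed H/sin θ, here about 6.4 µm. A strip H/tan θ long, about 5.4 µm, stays hidden until the chip is rotated.

**3. How should he read the result?** Needles will initially resemble steps. He should correct the slope and compute w sin θ + u cos θ, taking w back along the pipette and u perpendicular and upward. The disappearance is sparsely documented and sideways contact remains possible, so he should verify spacing, shape and integrity by electron microscopy.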